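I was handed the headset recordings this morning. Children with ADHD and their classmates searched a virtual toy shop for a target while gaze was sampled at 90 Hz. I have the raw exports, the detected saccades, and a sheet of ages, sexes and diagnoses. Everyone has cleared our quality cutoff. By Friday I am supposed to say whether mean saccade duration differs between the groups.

My instinct is to regress duration on group, age and sex. But clearing a cutoff doesn't mean the groups were tracked equally well. A saccade here is about five samples long, so a tiny gap could clip it, split it or erase it. Even if most children lose under 1%, those gaps could fall just where I am measuring.

I'll calculate each child's percentage of invalid samples during the search, compare groups by rank-sum test, and plot duration against it. Then, with one mean per child, I'll fit `duration ~ group + age + sex` and repeat with `+ percent_invalid` as a continuous term. Both group estimates and the loss slope go in the report, with confidence intervals.

What if ADHD causes the fidgeting that causes the gaps? I still need that second fit, because a saccade cut short by the tracker is measurement error.

I must also check that the groups overlap in loss and that a few children aren't driving the slope. If the difference fades, I'll write that I can't separate it from tracking quality. I can't declare it false, since loss might also follow symptom severity.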